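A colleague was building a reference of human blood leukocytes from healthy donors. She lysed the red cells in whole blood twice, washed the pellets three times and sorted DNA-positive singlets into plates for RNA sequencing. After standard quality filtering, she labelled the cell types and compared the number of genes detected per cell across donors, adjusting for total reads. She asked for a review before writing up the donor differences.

The analysis needs a term for red-cell carryover. Adjusting for total reads assumes that those reads came from the leukocyte. A reticulocyte, however, can survive lysis and share a droplet with a nucleated cell. That well passes filtering while spending much of its depth on globin, so a donor with more carryover may appear to express fewer genes.

She should plan for a large minority of wells being affected. In mouse blood it can be about two-fifths, although evidence is limited and she must measure the human figure herself.

For each well, she should calculate the mean of log(counts per million + 1) over HBA1, HBA2 and HBB. Troughs in its histogram define tiers, while a smooth distribution calls for the continuous score. She should then refit detected genes against donor, cell type, depth and categorical tier, retaining identifiable leukocytes with sufficient non-globin counts. Removing all positives would sacrifice too much of the reference. Finally, she should tabulate tiers by donor and plate and see whether the differences remain among wells without globin.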